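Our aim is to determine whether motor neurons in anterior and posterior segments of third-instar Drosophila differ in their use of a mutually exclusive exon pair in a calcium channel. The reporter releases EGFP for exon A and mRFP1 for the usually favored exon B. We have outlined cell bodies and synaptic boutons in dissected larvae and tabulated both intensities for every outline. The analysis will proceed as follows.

Segments will be compared within each compartment. Pooling outlines could create a difference, because boutons are expected to favor B more strongly even though the fluorophores are soluble.

We will also image larvae with the fluorophores interchanged. Each compartment's reporter ratio will be sqrt(R1 × R2), where R1 is the original line's red/green and R2 is the new line's green/red.

Per larva, we will compute log2[(bouton B/A)/(soma B/A)]. A sign shared between lines supports an exon-linked shift, whereas reversal indicates a color artifact. Testing will be two-sided because support is limited to one gene.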